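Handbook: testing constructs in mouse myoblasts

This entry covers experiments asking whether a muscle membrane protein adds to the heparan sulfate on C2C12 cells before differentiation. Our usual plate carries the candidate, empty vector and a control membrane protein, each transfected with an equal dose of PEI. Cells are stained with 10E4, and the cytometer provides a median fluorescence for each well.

1. Add untreated wells. PEI promotes heparan sulfate internalization, and these reveal how much is lost.
2. Repeat all constructs with Lipofectamine as the deciding comparison. Equal PEI doses cannot cancel a loss that only the candidate resists.
3. Harvest together without trypsin, which strips proteoglycans.
4. Confirm that lipid-treated vector cells match untreated cells, since lipids can disturb staining too. Otherwise, try electroporation.
5. Accept an increase when both reagents put the candidate above its controls and untreated cells. A rebound toward untreated levels with PEI alone suggests protection from the reagent.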